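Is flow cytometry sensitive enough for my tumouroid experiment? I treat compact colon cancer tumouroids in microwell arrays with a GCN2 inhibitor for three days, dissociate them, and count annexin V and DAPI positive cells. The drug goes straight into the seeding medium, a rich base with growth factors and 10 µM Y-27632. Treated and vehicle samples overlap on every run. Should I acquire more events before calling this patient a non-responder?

More events will not help if the medium prevented the death. Y-27632 protects freshly seeded cells, but left in during dosing it can also eliminate the core apoptosis caused by GCN2 inhibition, whatever instrument you use.

Rinse it out after roughly three days of aggregation. Then cross drug versus vehicle with Y-27632 present versus absent, checking that the rinsed controls stay healthy and equally large and dense. Harvest all four identically at 72 hours and subtract each vehicle's dead fraction from that of its drug partner. An increase confined to the supplement-free pair points to masking. This rests on little evidence, and other groups' findings are mixed, so let that comparison decide.

Dissociation loses position, so stain some intact tumouroids for cleaved caspase-3. Establish TP53 status and add responsive wild-type spheroids, as mutants may escape regardless.

You need not starve the arrays, whose tumouroids already have deprived interiors. If they stay negative, test whether the compound stops starvation from inducing ATF4. Glutamine withdrawal is only exploratory, because labs disagree over whether inhibition then harms or rescues cells.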